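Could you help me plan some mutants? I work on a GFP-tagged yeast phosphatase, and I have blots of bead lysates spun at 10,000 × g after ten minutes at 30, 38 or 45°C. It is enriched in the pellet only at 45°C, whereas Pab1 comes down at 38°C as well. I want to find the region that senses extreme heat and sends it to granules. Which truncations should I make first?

A quick truncation screen could label a region a heat sensor when it merely helps the protein stay attached during extraction. Your phosphatase may already enter foci at 38°C and wash out on lysis. Pab1 can stay in the pellet while that happens.

Before cloning, repeat all three temperatures with the full-length protein. As heating finishes, fix a little for counting GFP foci and halve the remainder. Harvest one portion as before. Incubate the other with 1% formaldehyde on ice for an hour, add glycine to 0.1 M, and wash. Fractionate both and heat in sample buffer at 95°C for 20 minutes. Judge pellet-to-supernatant ratios against the matching 30°C preparation, and make sure Pyk1 is still soluble.

Foci at 38°C with enrichment only after crosslinking would suggest that extreme heat stabilizes an existing association. In that case, score your truncations both ways to separate entry from retention. If neither foci nor fixed enrichment appear, your original premise is stronger. These fixation conditions have had little testing, so tune them against your images.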